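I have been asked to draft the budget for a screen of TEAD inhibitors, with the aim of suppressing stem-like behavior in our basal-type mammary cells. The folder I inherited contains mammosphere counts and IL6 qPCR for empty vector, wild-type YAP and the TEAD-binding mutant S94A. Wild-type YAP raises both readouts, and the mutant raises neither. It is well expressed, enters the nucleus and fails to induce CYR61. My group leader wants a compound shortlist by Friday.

The whole purchase assumes that these responses need TEAD, and so far I know only that they need the region around serine 94. S94A also weakens YAP's association with serum response factor (SRF). It can abolish IL6 induction and sphere formation in mammary cells where removing TEAD increases both. None of the checks in the folder excludes that, so we could be screening against the wrong protein.

Before ordering compounds, I need to deplete TEAD in cells expressing wild-type YAP.

1. I will measure the paralogs and target the expressed ones together, probably TEAD1, TEAD3 and TEAD4, with stable shRNA.
2. I will cross vector and wild-type YAP with control, TEAD and SRF shRNA. Hyperactive YAP stays out because anchorage-independent growth could confound the counts.
3. I will confirm that the cells are healthy and that CYR61 and ANKRD1 fall. If those targets persist, I have learned nothing. CTGF won't help, since it responds to both factors.
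4. For each readout, I will divide (YAP minus vector) under knockdown by (YAP minus vector) under control shRNA, checking the raw values for shifted baselines.
5. I will restore shRNA-resistant TEAD to check specificity, including versions unable to bind DNA or YAP to see whether the transcriptional complex is involved.

A ratio near zero would justify the screen. A ratio near or above one would argue against it, although residual TEAD could still contribute. Anything between could mean partial dependence or incomplete knockdown.

If TEAD looks dispensable, I shouldn't simply assume SRF, because that evidence is thin and confined to basal-type cells. I would nominate factors by target-set enrichment among genes induced within hours of YAP activation and deplete each. Then I would ask whether S94A weakens binding to the candidate and whether its depletion lowers YAP occupancy at target promoters.

Friday's budget will request the knockdown first and make the compounds conditional on it.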